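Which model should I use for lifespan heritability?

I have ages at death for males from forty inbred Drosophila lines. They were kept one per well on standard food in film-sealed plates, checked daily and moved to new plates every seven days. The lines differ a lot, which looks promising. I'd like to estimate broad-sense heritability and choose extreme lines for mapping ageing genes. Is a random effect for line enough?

Check the phenotype first. Week-old sealed wells collect droplets that appear to kill flies, and susceptibility varies by strain. Your line effect would absorb that, so you could end up mapping tolerance of wet housing.

For each line, plot deaths divided by flies starting the day alive against days since transfer. Repeated climbs that reset on replacement are suggestive, though not proof. Before choosing parents, remeasure with plate changes every 2–3 days for all lines, and distrust gaps that narrow. Larger wells are no substitute and may hurt older flies.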